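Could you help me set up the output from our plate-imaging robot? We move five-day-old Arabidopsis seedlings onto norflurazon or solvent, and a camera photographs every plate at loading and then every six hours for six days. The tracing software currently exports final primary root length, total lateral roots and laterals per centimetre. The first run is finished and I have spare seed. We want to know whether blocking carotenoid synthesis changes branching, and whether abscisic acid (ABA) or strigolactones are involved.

Have the software export each lateral's position and emergence time. Transfer to a phytoene desaturase inhibitor such as norflurazon increases laterals on existing root while suppressing them on later growth. Your totals can cancel these changes, and laterals per centimetre also reflects slower elongation.

1. Use the loading frame to fix each root's tip position at transfer. This boundary matters more than any other setting.
2. At three to four days, report emerged laterals and length on each side of it, against the matching zone in solvent controls. Keep both zones. A higher count above the boundary is real extra branching, which an analysis of new growth alone would miss.
3. Plot both counts across all frames. With fluridone, root auxin rises during the first day, apparently driving the induction, but tip auxin signalling falls below controls by about day six. Your last frame probably blends these phases. Confirm the timing with your inhibitor and plates.
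4. For overall density, divide emerged laterals by the distance from the root–shoot junction to the youngest emerged lateral. If you need to distinguish initiation from quicker emergence, stage primordia under a microscope.
5. In the next run, add back ABA and the strigolactone analogue GR24 separately, and put mutants of each pathway on the inhibitor. Expect wild-type responses and no recovery of elongation, which would argue against either being the main cause.
6. Measure auxin at 8 to 24 hours in roots alone, since shoots would dilute the rise. Auxin mutants can help, although their resistance is established mainly for elongation.
7. Check specificity with about 800 nM fluridone, which should give the same pattern.
8. Include inhibitor plus 20 µM retinal, which can reverse branching changes in both zones. Read elongation by day two, because that rescue fades by day three. Rescue would not prove that retinal had been depleted.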